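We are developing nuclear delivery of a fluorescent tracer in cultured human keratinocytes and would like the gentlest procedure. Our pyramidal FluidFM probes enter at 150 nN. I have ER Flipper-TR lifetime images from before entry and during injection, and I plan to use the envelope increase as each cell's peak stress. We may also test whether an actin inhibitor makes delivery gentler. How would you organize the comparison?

The usual approach takes the reading in contact as the peak, but it stops recording too early. Pulling a pyramid out of the nucleus seems to add stress, sending envelope and ER lifetimes higher still. Your score would miss this.

Make tip shape your first variable, and compare pyramids with sharpened cylinders matched for stiffness. Cylinders avoid the extra rise and disturb the ER less, although they load the entry point more. Score both of those regions as well as the envelope. Test your inhibitor with cylinders, because pyramids can obscure its effect, and be prepared for envelope lifetime to increase.

Use identical volumes, holds and retraction speeds. Continue imaging through the hold, straight after removal and about five minutes on. Alongside your present score, calculate the first lifetime after removal minus the last before it. Accept a rise only if it exceeds changes over that interval in untouched cells and cells with the tip still inserted.

The pattern is not established across cell types, so confirm it in a keratinocyte pilot.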